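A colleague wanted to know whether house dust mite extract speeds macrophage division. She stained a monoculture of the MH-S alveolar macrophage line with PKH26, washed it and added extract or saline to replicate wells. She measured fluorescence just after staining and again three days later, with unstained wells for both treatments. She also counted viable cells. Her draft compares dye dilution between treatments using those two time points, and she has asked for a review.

The two time points are adequate for this question. They would be inadequate for establishing specificity after intranasal labeling in an allergic mouse. There, dendritic cells can pick up PKH26 during the challenge week, be mistaken for resident macrophages and appear negative again by the final harvest. Her wells contain only MH-S cells. There are no dendritic cells to enter the gate, and she makes no claim about residency, so an intermediate specificity harvest would add nothing.

She should proceed with the ordinary analysis. After gating live single cells, she should subtract the mean fluorescence of the matching unstained wells from that of the stained wells. Approximate population doublings are then the base-two logarithm of starting fluorescence divided by final fluorescence, provided instrument settings were held constant.

She should compare that estimate between treatments across independent experiments and check it against her viable counts, since dye can also be lost without division. If greater dilution accompanies a greater rise in cell number, faster proliferation is a reasonable reading.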